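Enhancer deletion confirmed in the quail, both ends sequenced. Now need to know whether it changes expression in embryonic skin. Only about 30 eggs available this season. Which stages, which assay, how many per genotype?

I would use RT-qPCR on dissected skin at one stage, aiming for five or six embryos per genotype. Thirty eggs may yield only 20 to 24 usable embryos, too few for a good time course.

- Choose the stage when the target gene normally peaks in the affected skin. If this concerns feather patterning, my default is dorsal skin at placode to early bud formation, around days 6 to 7. For pigmentation, days 8 to 10 are a better starting point. Match embryos by morphology, and pilot the timing and primers on ordinary wild-type eggs.
- A heterozygote intercross should give about five or six of each homozygote and 10 to 12 heterozygotes, although chance could leave you with three. That can usually detect a twofold change, but may miss a 30% one. Crossing heterozygotes to wild types gives about ten per group, with a smaller expected difference.
- Dissect the same patch from every embryo, freeze it individually, and use spare tissue for genotyping and PCR sexing. Sex matters especially for Z-linked genes, where females are hemizygous and dosage compensation is incomplete.
- Use DNase-treated RNA, around 500 ng per reverse transcription, technical triplicates and two validated reference genes. Include neighbouring genes, since the nearest is not always the target, and treat each embryo as one replicate.

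Sequence the parents' target exons and UTRs before setting eggs. If a transcribed SNP can be phased with the deletion, allele-specific amplicon sequencing in heterozygotes becomes your most sensitive test, because both alleles share the same cells. Compare cDNA with genomic DNA ratios, ideally including noncarriers heterozygous for that SNP. Four or five informative embryos per stage could then let you cover two stages.

Fix the opposite side of each embryo's skin for HCR in situ hybridisation, which can reveal a local loss that bulk RNA hides. If the target gene is uncertain, use RNA-seq on the homozygous groups instead of qPCR, at about 30 million reads each.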